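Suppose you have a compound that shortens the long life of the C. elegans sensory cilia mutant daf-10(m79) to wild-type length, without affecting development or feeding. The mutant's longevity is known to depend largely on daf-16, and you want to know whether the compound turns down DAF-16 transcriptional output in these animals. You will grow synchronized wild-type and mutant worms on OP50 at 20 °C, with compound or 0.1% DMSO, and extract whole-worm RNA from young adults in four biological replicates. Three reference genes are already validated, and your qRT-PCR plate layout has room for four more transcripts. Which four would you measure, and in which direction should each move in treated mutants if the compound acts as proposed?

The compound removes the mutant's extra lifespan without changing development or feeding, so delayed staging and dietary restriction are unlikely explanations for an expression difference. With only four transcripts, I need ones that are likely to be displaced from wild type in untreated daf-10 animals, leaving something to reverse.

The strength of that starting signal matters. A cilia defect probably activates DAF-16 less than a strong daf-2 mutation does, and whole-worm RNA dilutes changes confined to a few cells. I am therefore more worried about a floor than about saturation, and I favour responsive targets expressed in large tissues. Can I assume, though, that the response is just a smaller copy of the daf-2 response? A different upstream signal could move only part of the programme, and lifespan genetics does not identify which part. Borrowing the usual induced reporters therefore risks flat results whether or not the compound works.

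Reasoning takes me no further than that warning. The choice rests on a small body of measurements in this mutant, in which young adults generally show no rise in sod-3 or mtl-1, and the DAF-16-like pattern consists mostly of lowered transcripts. Among those, dod-17, dod-24 and C32H11.4 tend to be low enough for a rebound to be easily measured. For the opposite direction, sodh-1 is a candidate, although it is less well established. The repressed genes have other regulators, including DAF-12, so their recovery would support reduced DAF-16 output without proving it.

I would measure dod-17, dod-24 and C32H11.4, expecting each to climb toward wild-type levels in treated mutants, and sodh-1, expecting it to drop. I would verify the starting differences in DMSO mutants against DMSO wild type, and use one batch of OP50 because these genes respond to bacteria. I am reasonably confident of the three increases, which would carry most of my interpretation.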